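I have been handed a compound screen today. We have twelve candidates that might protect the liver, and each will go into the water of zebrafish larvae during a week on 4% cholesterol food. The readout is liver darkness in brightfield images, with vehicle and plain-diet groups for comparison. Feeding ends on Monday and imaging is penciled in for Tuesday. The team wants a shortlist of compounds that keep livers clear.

A clear liver only suggests protection if untreated livers are reliably dark. On Tuesday, roughly a quarter of responders could still look clear, hardly better than just after feeding. Opacity strengthens through the second day without food, so I will move every group to food-free water on Monday and image on Wednesday, 48 hours later. Plain-diet larvae must stay clear, or starvation could be contributing. Support for this interval is limited, so I will first track some untreated larvae from both diets at 0, 24 and 48 hours.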